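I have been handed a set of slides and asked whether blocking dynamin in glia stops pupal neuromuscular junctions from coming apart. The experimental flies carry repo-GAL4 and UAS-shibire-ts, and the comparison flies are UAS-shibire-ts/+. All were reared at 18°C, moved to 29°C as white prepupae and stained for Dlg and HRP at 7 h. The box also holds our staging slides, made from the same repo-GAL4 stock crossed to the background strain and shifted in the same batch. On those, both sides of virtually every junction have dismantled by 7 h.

Data like these arise because GAL4 drives shibire-ts in glia, warming blocks dynamin there, and any junction that depends on that activity keeps its larval form. Trouble comes when the driver stock preserves junctions unaided. Some repo-GAL4 stocks leave half or more standing under these conditions while UAS-only animals look nearly normal, so the usual comparison credits shibire with the driver's effect.

Could that be happening here? Our staging animals are repo-GAL4/+, from the same stock and the same temperature shift, and they dismantled on time. My driver baseline is therefore near zero. I have no reason to backcross or replace the stock, and I can go ahead with the ordinary comparison.

1. I will code the slides and find muscle 4 in segment A3.
2. I will record postsynaptic arrest wherever Dlg continuously surrounds the boutons without filopodia.
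3. I will separately record presynaptic arrest wherever HRP shows at least two distinct, linked boutons, since the two measures can have different backgrounds.
4. For each measure, I will subtract the arrested proportion in UAS-shibire-ts/+ from that in the experimental group.
5. I will get a 95% confidence interval by resampling whole animals, because junctions from one pupa are not independent.
6. I will check developmental landmarks to make sure the experimental pupae are not simply running late.

If there is a clear difference and development is on schedule, I will report that expressing shibire-ts in glia impairs dismantling. Agreement from an independent driver would strengthen that conclusion, as it would for any such experiment. I will not describe the difference as the fraction of the work done by glia, or as evidence of engulfment, because these scores measure neither.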